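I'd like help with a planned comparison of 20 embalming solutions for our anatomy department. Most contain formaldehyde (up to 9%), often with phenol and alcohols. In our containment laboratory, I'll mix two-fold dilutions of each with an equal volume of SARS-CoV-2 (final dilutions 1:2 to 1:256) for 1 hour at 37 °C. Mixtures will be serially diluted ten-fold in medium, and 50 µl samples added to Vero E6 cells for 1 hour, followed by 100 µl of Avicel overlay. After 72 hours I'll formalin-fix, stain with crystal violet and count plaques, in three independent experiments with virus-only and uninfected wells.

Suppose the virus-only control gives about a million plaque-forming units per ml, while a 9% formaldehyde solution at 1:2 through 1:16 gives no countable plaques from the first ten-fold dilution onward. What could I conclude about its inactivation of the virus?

Let's follow the formaldehyde into the wells, because nothing here removes or neutralises it. A 9% solution is about 3 M. Our 1:2 mixture therefore delivers roughly 150 mM at the first ten-fold dilution, and even the 1:16 mixture delivers about 19 mM. The cells sit in that for an hour, and the overlay dilutes it only threefold. Cultured cells generally suffer at a few tenths of a millimolar over long exposures, so we are far above what they tolerate, before counting any phenol.

Would we notice? If the cells detach, we will. But formaldehyde can also fix them in place, and fixed cells still take up crystal violet. We could see an intact purple monolayer that cannot make a plaque however much virus survives. Neither our virus-only nor our uninfected wells would reveal that.

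Can the higher dilutions rescue us? At a million PFU per ml, 50 µl gives about 5,000 plaques at the first ten-fold step, 50 at the third and five at the fourth. The 1:16 mixture becomes plausibly tolerable around the third step, and the 1:2 mixture around the fourth. By then, we have little virus left to miss.

So we cannot claim complete inactivation, or the roughly 3.7-log reduction implied by a detection limit of 200 PFU per ml. Strong inactivation is chemically likely, but these wells support at best about one to two logs at 1:16, and hardly any quantitative claim at 1:2. To show more, we should remove the chemicals before plating, by gel filtration or washing on ultrafilters, and check virus recovery. We should also plate each processed solution without virus, check viability metabolically, and confirm that exposed cells still form the expected plaques from a small known inoculum. The lowest dilution passing those checks sets our real detection limit.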